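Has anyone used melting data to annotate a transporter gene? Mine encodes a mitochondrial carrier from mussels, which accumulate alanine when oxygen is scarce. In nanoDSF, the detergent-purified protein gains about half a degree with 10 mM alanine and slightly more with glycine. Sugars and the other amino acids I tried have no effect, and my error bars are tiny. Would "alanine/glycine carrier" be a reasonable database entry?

What stands out is that your only hits are glycine and alanine, both at under a degree. They can give mitochondrial carriers some 0.5–1°C of general stabilization even at 10 mM. Tiny error bars establish that the melting point moved, but they cannot tell you why. Nor does it help that the hits resemble each other and everything else failed, because a screen missing the real substrate can look exactly like this.

Keep the entry as "uncharacterized mitochondrial carrier" and borrow several family members with known, unrelated substrates, for example the oxoglutarate, phosphate and ADP/ATP carriers. Using one buffer, detergent and lipid mixture, melt them and yours without additive and with each amino acid at 10 and 50 mM. Work out how far each protein moves from its own baseline, and compare at equal concentrations.

If they move together, screen more compounds. If yours moves much further, that supports binding, although naming it a transporter of these compounds calls for uptake measurements. The nonspecific effect is documented for only a few carriers and its mechanism is unsettled, so let your controls show how large it is in your detergent.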